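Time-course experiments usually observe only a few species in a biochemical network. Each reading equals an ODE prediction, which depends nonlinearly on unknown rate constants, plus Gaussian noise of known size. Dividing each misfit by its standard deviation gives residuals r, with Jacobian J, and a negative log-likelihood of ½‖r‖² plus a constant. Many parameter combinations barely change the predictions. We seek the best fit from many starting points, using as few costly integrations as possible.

Differentiation gives g = Jᵀr and Hessian JᵀJ + Σrᵢ∇²rᵢ. Gauss-Newton retains only B = JᵀJ, so the quadratic m(p) = gᵀp + ½pᵀBp contains curvature errors. Minimizing m over the whole trust region lets those errors act in every direction. This probably explains why exact steps, even when free, usually earn fewer successful starts per gradient evaluation.

Therefore, after scaling for bounds, minimize m within the radius only over p = αg − βB⁺g, where B⁺ is the pseudoinverse.

This ranking is empirical and varies among labs. Test both solvers from identical starts, comparing successes and successes per gradient evaluation.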